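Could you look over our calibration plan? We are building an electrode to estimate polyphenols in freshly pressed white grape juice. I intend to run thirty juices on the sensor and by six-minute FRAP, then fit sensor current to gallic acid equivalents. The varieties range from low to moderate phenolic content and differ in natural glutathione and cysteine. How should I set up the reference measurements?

Check the FRAP values before fitting anything, or the sensor could inherit a bias that varies with the juice. In defined solutions, a twofold molar excess of small thiol about doubles a phenol's reading, with nearly fivefold reached in an extreme case. The thiol alone may hardly respond, so blanking it out does not work. Relative inflation is greatest when phenol is scarce, which makes your leanest juices the likeliest trouble.

To see how much carries over to juice, choose several contrasting varieties. Assay juice, cysteine at about 6 µM final, and their combination at identical final concentrations.

If the combination beats the sum by over about 10%, determine each juice's free thiol and add mercury(II) acetate at 2.5 moles per mole, ahead of the FRAP reagent. More will cause turbidity. Treat only the reference aliquots, and handle them as highly toxic, with hazardous-waste collection. Spike again to verify the masking.

CUPRAC is the choice for an additive total. Since your electrode is meant to report polyphenols, calibrate it against FRAP values that have passed the spike, masked where necessary.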